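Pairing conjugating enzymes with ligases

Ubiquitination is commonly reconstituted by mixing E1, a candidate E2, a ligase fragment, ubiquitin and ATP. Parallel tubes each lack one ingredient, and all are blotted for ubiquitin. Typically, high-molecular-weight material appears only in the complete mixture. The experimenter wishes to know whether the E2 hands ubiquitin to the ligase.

Omission removes a protein's presence along with its chemistry, and limited evidence shows that even an unchargeable E2 variant can make a truncated HECT ligase produce conjugates. Transfer therefore requires two further observations. With E1, ubiquitin and Mg-ATP alone, the E2 must form a reduction-sensitive ubiquitin adduct. In the complete mixture, a folded mutant with alanine replacing the catalytic cysteine must fail to substitute for it.

Charge Ubc13-type enzymes without their variant partner, but assay ligation both ways, seeking monoubiquitination and free chains before concluding that they are inactive.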